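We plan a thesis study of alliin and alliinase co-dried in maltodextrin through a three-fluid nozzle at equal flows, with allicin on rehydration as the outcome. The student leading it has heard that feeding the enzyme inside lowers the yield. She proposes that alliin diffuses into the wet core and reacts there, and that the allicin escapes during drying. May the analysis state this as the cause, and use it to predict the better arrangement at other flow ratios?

The analysis will treat the effect as established and her explanation as a hypothesis. In this system, inner-fed enzyme gives over a fifth less allicin than outer-fed enzyme, which achieves the theoretical yield. Fresh alliinase fails to close the gap, so the report may say outright that usable alliin is missing.

It may not say that diffusion and early reaction are the cause. Her account is a likely one, but alliin fed on the outside could also be lost with no enzyme involved, and the final assay would look the same. Nor can it support predictions at other ratios. Enzyme-outside yield holds from 1:9 to 9:1 at a total of 5 mL/min, but its superiority is established only at equal flows.

The work will proceed as follows.

1. We will prepare both feeds in 3% w/w maltodextrin, with alliin at 1.5% of total carrier mass and alliinase at one tenth of the alliin mass.

2. We will make the working powder with alliin inside and alliinase outside, each at 2.5 mL/min. The inlet will be 120 °C and the outlet at most 50 °C. Samples will stay sealed and dry until analysis.

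3. We will measure allicin one hour after dissolution. Percentage yield will be 100 times the allicin mass, divided by the product of 0.46 and the sample's nominal alliin mass.

4. Any low sample will receive fresh alliinase and be measured again. Whatever is recovered will be counted as unconverted alliin, and the remaining deficit as unavailable alliin, with no cause assigned.

5. To examine her idea, we will dry outer-fed alliin around an enzyme-free inner feed and measure alliin directly. A loss would reveal a route that needs no enzyme. Full recovery would support a role for the enzyme, without demonstrating inward diffusion.

The thesis will present her mechanism in the discussion as a probable explanation, and all production batches will be made with the enzyme outside.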